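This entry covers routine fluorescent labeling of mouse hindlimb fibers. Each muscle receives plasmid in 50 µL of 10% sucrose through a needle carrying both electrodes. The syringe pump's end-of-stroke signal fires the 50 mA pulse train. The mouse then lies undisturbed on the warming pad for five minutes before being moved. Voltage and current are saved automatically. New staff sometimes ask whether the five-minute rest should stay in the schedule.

The pump fires the pulses as injection ends, so the rest comes after the field has been applied and can stay. A pause causes trouble when it falls between a sucrose injection and constant-current pulses, because conductance recovers within minutes and the stronger field is lost. This rig has no such gap, so follow the normal schedule.

1. Take the usual baseline reading with the working electrodes and settings, because it provides the reference for that muscle.
2. Arm the stimulator with about twice the baseline voltage available, because fresh sucrose makes the current harder to drive.
3. Position the needle and start the pump. Hold still until the train ends, so that the electrodes remain in the bolus.
4. Leave the mouse on the pad for the full five minutes and watch its breathing. Conductance recovery at this stage cannot weaken pulses already delivered.
5. File the trace and confirm that I/V was below baseline, since this routine check can reveal leakage or poor placement.
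6. Move the mouse to a warm cage and observe it until it walks, because anesthesia impairs temperature control.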